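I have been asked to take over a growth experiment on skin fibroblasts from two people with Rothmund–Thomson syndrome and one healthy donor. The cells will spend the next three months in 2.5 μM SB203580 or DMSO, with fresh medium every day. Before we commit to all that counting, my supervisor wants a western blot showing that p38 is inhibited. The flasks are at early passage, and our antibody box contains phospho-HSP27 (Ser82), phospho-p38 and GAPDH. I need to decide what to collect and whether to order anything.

My first thought is phospho-HSP27, but that sits two steps down: p38 activates MK2, which phosphorylates HSP27. Other kinases can reach Ser82 too. In Rothmund–Thomson fibroblasts, the band can stay at full strength with p38 blocked, even while it falls in normal cells. My healthy donor therefore cannot validate it for the patients. Phospho-p38 won't help either, since the drug blocks catalysis and that band may even rise.

So I will order a total MK2 antibody and read p38's direct substrate.

1. I will harvest DMSO and drug cultures of each strain together while they are young and cycling, because senescence can push p38 activation either way.
2. I will also treat a spare, inhibitor-free dish with 30 μM anisomycin for 45 minutes to mark the position of activated MK2. Phosphatase treatment of a lysate aliquot will tell me whether the shifted band reflects phosphorylation or an isoform.
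3. I will resolve the 45–50 kDa region well and probe for total MK2. GAPDH runs safely below it.
4. I will look for a doublet in each DMSO lane. Without one, that pair is inconclusive.
5. I will call p38 inhibited when the upper, activated band disappears with drug and the lower band remains. This is the deciding observation. I can also compare upper/(upper + lower) intensity, although no cutoff has been validated.
6. With spare lysate, I will probe phosphorylated and total HSP27, trusting that readout only in strains where it follows MK2 on our daily schedule.

If the upper band survives, I will check the stock and dosing. If it goes while phospho-HSP27 stays, I will leave the dose alone, since that phosphorylation is probably independent of MK2. The evidence for this behavior is thin and its mechanism is unknown, so I will check every strain and avoid attributing it to RECQL4 deficiency.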